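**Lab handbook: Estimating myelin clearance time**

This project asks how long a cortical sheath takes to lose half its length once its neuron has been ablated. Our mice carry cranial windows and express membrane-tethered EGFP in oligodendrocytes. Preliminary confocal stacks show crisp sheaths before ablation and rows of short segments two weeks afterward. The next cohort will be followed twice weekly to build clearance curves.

The usual approach sums the segments visible by confocal, which probably makes clearance look too fast. Those segments can remain connected by faint membrane that confocal misses and two-photon imaging detects.

1. Acquire every session, including baseline, with two-photon excitation at 920 nm, so that all lengths are comparable.
2. Establish power, averaging, and threshold on pilot sheaths whose axons are already gone, because settings chosen on healthy myelin may hide faint connections.
3. Examine each apparent break in single slices at raised contrast, since projections can obscure weak signal.
4. Include dim connections in the length, because they are surviving membrane. Deduct only retracted ends and, by working convention, signal-free gaps exceeding about 1.5 µm.
5. Plot 100 × current length / baseline length against time, and read off where it crosses 50%. Any missed membrane can move that crossing earlier.
6. Image several affected and healthy sheaths both ways in one session, because the bias rests on qualitative evidence. A confocal deficit restricted to affected sheaths estimates its size, although two-photon may also miss membrane.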